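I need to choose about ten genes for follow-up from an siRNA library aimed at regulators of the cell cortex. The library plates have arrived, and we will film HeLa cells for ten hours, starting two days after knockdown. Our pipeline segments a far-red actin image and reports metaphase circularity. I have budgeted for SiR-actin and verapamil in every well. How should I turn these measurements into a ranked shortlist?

The usual approach is to stain every well alike and rank departures from the non-targeting control, assuming that dye effects cancel. They may not. SiR-actin stabilises filaments and can cause blebs and aggregates in HeLa cells after six hours at just 100 nM. With verapamil, blebbing can start within an hour. Knockdowns could worsen or suppress that response, so your shortlist could fill with genes that modify dye sensitivity. Fix the labelling before you run the library.

1. Buy SiR-XActin, a separate compound with roughly 100-fold weaker binding, and remove verapamil from the protocol.
2. Set up a twelve-hour pilot with 1 µM, 0.5 µM and solvent only. Include non-targeting siRNA and a knockdown known to affect rounding.
3. Compare circularity and blebbing in transmitted light, and search the fluorescence for aggregates and thickened fibres. Short-lived polar blebs at anaphase are expected. Blebbing throughout rounding, or across interphase control cells, is a warning. Normal mitotic duration does not clear a stain, because shape can change without a delay.
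4. Take the lowest dose that outlines most cells and passes those checks. Expect 1 µM to be a workable starting point for dividing HeLa cells.
5. For the screen, add the probe about two hours before acquisition at 37°C. Disable the plate washer step, and supplement any replacement medium, because the label washes out quickly.
6. Calculate 4π × area / perimeter² for each metaphase cell, then take each well's median.
7. Subtract the median of that plate's non-targeting wells and divide by 1.4826 times their median absolute deviation. Rank genes by agreement across replicate plates and independent siRNAs.
8. Confirm the leading candidates without dye, using transmitted light.

The artefacts have been described mostly qualitatively by the probe's developers, and their effect on circularity has not been measured. The last step establishes whether your hits hold in unstained cells.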